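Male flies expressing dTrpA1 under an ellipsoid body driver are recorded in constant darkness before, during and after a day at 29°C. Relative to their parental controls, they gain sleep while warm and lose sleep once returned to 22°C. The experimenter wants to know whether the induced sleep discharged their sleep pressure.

Reporting a homeostatic rebound could wrongly join two different cells' effects. Drivers often label the ventral nerve cord too, so, assuming additivity, gain = brain₁ + cord₁ and loss = brain₂ + cord₂. Totals cannot exclude brain₂ being zero.

Repeat with tsh-Gal80 to remove the cord terms, confirming by GFP that brain targets remain labelled. Calculate each phase as experimental change from baseline minus control change, and test Gal80's effect on each. Comparable gain without the loss implicates tsh-expressing cells and undermines homeostasis. Precedent is limited, so let this cross decide.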